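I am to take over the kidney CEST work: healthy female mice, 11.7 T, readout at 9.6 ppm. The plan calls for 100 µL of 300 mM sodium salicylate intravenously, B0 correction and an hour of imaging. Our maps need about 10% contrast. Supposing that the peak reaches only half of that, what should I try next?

I'd be injecting the very molecule I detect, which makes it feel as though only a higher dose could help. But being ready to give signal says nothing about reaching the tissue. A masked form may travel better, and if it is unmasked quickly, I pay almost nothing for the extra step.

Aspirin is masked salicylate, and esterases uncover it within minutes. If I treated 5% as the limit for this dose, I could abandon a workable experiment.

Aspirin DL-lysine in fact gives around 15% in healthy mouse kidneys, with a steeper rise. That figure has little data behind it, and delivery is only the likely explanation, but it makes this my next move. I'll dissolve it fresh at 98 mg/mL in sterile water and keep the 100 µL bolus, after confirming that the mice tolerate roughly 240 mg/kg of aspirin. I'll keep the full hour too, since both agents peak at 30–40 minutes.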